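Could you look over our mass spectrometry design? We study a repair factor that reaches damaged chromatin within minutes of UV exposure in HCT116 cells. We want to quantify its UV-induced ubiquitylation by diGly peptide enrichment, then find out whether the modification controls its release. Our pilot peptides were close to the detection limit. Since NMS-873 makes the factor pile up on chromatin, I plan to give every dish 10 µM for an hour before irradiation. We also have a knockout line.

Take the pretreatment out of your main experiment. Blocking p97 beforehand can strongly suppress a burst of ubiquitylation, probably because ubiquitin becomes tied up in older conjugates before the UV arrives. That loss can outweigh anything you trap, so your factor could pile up while carrying less ubiquitin. MG132 carries the same risk.

1. Find the peak without drugs. Try harvesting 5, 15, 30 and 60 minutes after UV. Lyse under denaturing conditions and include a nuclease digestion, diluting the denaturant as needed, to recover the chromatin-bound factor.
2. If you still need more signal, compare vehicle, pretreatment and inhibitor added at or just after irradiation. Late addition is logical but untested, so keep it only if it beats vehicle.
3. Pair every treatment with unirradiated cells. Divide each diGly peptide intensity by the factor's abundance, measured from unmodified peptides before enrichment. Then divide by the same ratio for unirradiated vehicle.
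4. Follow a second UV-induced substrate, such as XPC, and blot an undigested aliquot for free ubiquitin. A fall in both supports general depletion.
5. Test release by rescuing your knockout with either wild-type protein or a ubiquitylation-deficient mutant and comparing their residence at damage. Confirm that the mutant still binds its partners and, if it belongs to a ligase, supports modification of other substrates. The knockout alone removes all these functions together.
6. Add the inhibitor to the mutant cells. Any further change points to drug effects beyond ubiquitylation of your factor.

Results differ between laboratories, and depletion is an inferred explanation based on a couple of UV-responsive proteins in whole-cell material. Shorter treatments, later harvests or isolated chromatin may behave differently, so run the comparison in step 2 on a small scale before booking the instrument.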